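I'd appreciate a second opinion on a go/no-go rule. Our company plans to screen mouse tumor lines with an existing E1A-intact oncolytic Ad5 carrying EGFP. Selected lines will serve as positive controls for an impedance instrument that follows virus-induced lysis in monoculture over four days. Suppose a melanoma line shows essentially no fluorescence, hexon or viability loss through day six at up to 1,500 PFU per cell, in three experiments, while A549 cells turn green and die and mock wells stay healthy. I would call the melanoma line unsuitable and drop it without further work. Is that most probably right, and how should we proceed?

Could the virus have failed before reaching the melanoma cells? A549 cells turn green and die, so the stock is active and the reporter works. Healthy mock wells tie that killing to the inoculum. Three experiments make a dosing slip unlikely.

Where might the virus stop in this line? It may never enter, perhaps because the cells have little CAR receptor. It may enter and fail to express its genes. Mouse cells also tend to support human Ad5 replication poorly. Do I need to know which applies? Not for this decision, since each leaves you without a lysis signal.

Could infection be happening unseen? A weak promoter could hide EGFP, and a late block could remove both hexon and a reporter tied to late expression. So I would not claim that the virus cannot enter. But viability is a separate readout, and it does not fall. Could a few infected cells have detached and been washed away while their neighbors filled the gap? Possibly, but killing that slight would make a poor positive control.

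Would more time or virus help? You already watched two days beyond the instrument's window, at up to 1,500 PFU per cell. Much higher doses would risk particle toxicity. Might impedance detect something the viability assay missed? It could register a change in shape or adhesion, but that is not the lysis you want to demonstrate. Immune effects that might make the line respond in a mouse are absent from monoculture.

I think your call is very probably right. Record the line as unsuitable for this virus in this assay, and drop it without further work. Carry on screening the other lines with A549 as the reference, and choose those that die reproducibly within four days.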